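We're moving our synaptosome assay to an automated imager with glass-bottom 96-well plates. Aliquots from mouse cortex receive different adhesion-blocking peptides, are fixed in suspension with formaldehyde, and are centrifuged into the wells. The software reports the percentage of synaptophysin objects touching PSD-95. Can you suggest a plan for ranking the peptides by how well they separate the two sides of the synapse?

A quick ranking could mistake changes in stickiness for changes in synaptic adhesion. Formaldehyde joins suspended particles into false pairs, even when used briefly on ice and quenched.

Instead, give each aliquot 10 minutes in PBS containing 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, followed by glycine. Coat the wells with positively charged polylysine, which holds the negative particles without centrifugation or crosslinking. Keep spins and queues minimal, as aggregation also happens unfixed. Include a premixed pair of differently dyed aliquots for every peptide, and distrust rankings that track dual-color counts.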